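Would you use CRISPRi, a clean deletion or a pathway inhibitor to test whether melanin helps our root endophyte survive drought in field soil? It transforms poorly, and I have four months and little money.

I'd use an inhibitor, since both CRISPRi and deletion need transformation and could consume your four months. Assuming this is a fungus making DHN melanin, as many dark root endophytes do, start with tricyclazole. Kojic acid is the usual choice for DOPA melanin, though it is less specific.

Spend three weeks testing roughly 1 to 50 µg/mL tricyclazole against a solvent control, and choose the lowest dose that removes pigment without slowing growth. Grow pale and dark inoculum, wash it well, and add equal viable amounts to field soil in pots. Compare moist and droughted soil, with about six replicates each, watering by weight for four to six weeks.

Measure survival relative to day zero and the moist controls. Burying inoculum in fine mesh bags makes recovery for plating much easier, and ordinary qPCR would also count dead cells. Sample early as well, because new growth will regain pigment. Avoid drenching the soil, which would affect other fungi.

Repeat the key comparison with pyroquilon. Agreement makes an off-target effect less likely, although the evidence remains short of genetic proof. If neither works cleanly, try several independent pale UV mutants. A deletion becomes the better choice if a collaborator already transforms your species.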